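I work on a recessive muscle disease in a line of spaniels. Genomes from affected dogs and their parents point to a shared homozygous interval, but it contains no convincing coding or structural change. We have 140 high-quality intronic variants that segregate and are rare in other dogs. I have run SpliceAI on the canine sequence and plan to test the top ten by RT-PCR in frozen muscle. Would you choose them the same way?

I would spend only some of the ten that way. Even in humans, SpliceAI can give a disabled branchpoint a low score or zero, beyond the reach of any useful cutoff. Dogs splice by the same mechanism, so give these variants their own selection. The rules below come from human genetics, and their performance in dogs is uncertain.

First, locate branchpoints across the interval without consulting the scores. BPHunter uses human coordinates, so you cannot feed it your calls directly. Combine any canine lariat evidence with predicted branchpoints 3–100 nucleotides upstream of acceptors. If you cannot obtain a map, look for the branchpoint consensus 15–40 nucleotides upstream, bearing in mind that this fallback is unvalidated.

Second, take from all 140 variants every substitution or deletion that affects a branchpoint or the two bases before it. Follow the gene's orientation, and inspect deletions from end to end.

Third, rank complete motif losses and changes at the branchpoint or −2 highest. Prefer introns with a single site, then the two sites closest to the acceptor in introns with up to three. Consensus fit, agreement between sources and little variation among dogs all help. Mark pyrimidine swaps at −2 down a little, but never reject a site for poor conservation.

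Fourth, flag anything that creates an acceptor dinucleotide between a branchpoint and the existing acceptor, even if it looks too weak to be used.

Fifth, hold places for both groups, judging how many by segregation and relevance to muscle. Fill the remainder from SpliceAI, and keep the rankings separate.

Before ordering primers, run your scripts on published human examples of both classes to check the logic. Then assay for skipped exons and retained introns, including an intronic primer for long retention products. Expect plenty of negatives, and seek further evidence of causation for any positive. Insertions and distal or newly formed branchpoints may still escape you.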